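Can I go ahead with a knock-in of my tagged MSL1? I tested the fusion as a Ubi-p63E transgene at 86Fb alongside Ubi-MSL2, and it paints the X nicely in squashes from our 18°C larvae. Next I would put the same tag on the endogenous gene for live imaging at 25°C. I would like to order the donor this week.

Ubi-driven MSL1 and MSL2 can reach higher levels at 18°C than at 25°C, opposite to GAL4/UAS. Your squashes may therefore contain enough extra protein to hide a harmful tag, and the knock-in would lack that surplus. Before ordering, repeat them at 25°C beside an untagged, copy-matched control. Evidence for the increase is limited, so also blot glands from both temperatures, dividing the loading-normalized cold signal by the warm one. A ratio reproducibly above one indicates extra protein. Include wild-type males, since even your warm larvae may overexpress MSL1.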